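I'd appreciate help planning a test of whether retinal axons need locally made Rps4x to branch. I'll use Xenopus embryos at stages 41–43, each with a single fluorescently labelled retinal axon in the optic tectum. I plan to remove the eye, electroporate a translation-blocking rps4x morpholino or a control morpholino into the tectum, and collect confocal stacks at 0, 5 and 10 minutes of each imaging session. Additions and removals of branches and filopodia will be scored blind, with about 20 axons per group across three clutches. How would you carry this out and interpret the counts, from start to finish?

Eye removal excludes the soma as a source of Rps4x, but also starts axonal decline. Severed axons remain dynamic for a few hours, so matched, short timing keeps this manageable. Anaesthetic, pulses, mounting and illumination can each dampen motility, but act equally on both groups. A charged fluorescent tag helps deliver the otherwise neutral morpholino and should be spectrally distinct from the axon label.

The morpholino also enters tectal cells. To alter branching indirectly, it would have to reduce their protein output appreciably. These cells already hold abundant ribosomes that last for days, so blocking new Rps4x for an hour or two should do little. Overnight incubation would be a different matter.

In practice, anaesthetise the embryos, remove the eye supplying the labelled axon, electroporate immediately and confirm delivery around the arbor. Collect the three stacks at low laser power after a fixed recovery, within roughly one to two hours. Exclude beaded axons by preset criteria. Score additions and removals per axon, separating filopodia from branches at a fixed length such as 5 µm.

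Controls should show turnover with a modest excess of additions. Fewer additions or loss of that excess with the rps4x morpholino would support a need for locally made Rps4x, and a second, non-overlapping morpholino would confirm specificity. Unchanged counts would be inconclusive without evidence of axonal knockdown.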